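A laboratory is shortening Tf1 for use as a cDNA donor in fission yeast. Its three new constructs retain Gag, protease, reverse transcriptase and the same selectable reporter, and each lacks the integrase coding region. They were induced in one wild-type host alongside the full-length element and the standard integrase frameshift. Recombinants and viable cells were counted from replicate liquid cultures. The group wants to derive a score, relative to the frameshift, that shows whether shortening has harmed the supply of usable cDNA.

Begin with what produces a colony. The element must be expressed and reverse transcribed, and its cDNA must reach the nucleus and recombine. As a rough model, write the frequency per viable cell as f = k × C × P. Here k describes the host's recombination efficiency, C is the cDNA supply, and P is the boost from integrase protein, which does not require catalysis. Set P = 1 when the protein is absent.

Dividing a test construct by a control gives:

Q = f(test)/f(control) = [k(test)/k(control)] × [C(test)/C(control)] × [P(test)/P(control)].

All these constructs share a host and reporter, so we take k to cancel.

The last factor matters when a test strain makes integrase and its control does not, as when a host mutant carrying intact Tf1 is judged against a frameshift. It is then around one and a half, enough to conceal the loss of about a third of the signal. That situation calls for a stable active-site mutant as the control.

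Here the shortened constructs encode no integrase, and the frameshift also lacks the protein. Both have P = 1, which leaves Q ≈ C(test)/C(frameshift). The ordinary frameshift comparison therefore answers the question.

To calculate the score, first correct each count for dilution and plated volume. Divide recombinants by viable cells for each culture, average the replicates, and divide each construct's mean by the frameshift mean. Carry the variation in both means into the uncertainty of Q.

A value near 1 indicates no detectable harm beyond that of losing integrase. A value reproducibly below 1 indicates an additional loss, which Gag immunoblots and DNA blots for mature cDNA can help locate. Recombination may not be proportional to nuclear cDNA, so Q is a guide to donor performance and should not be reported as an exact cDNA amount.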